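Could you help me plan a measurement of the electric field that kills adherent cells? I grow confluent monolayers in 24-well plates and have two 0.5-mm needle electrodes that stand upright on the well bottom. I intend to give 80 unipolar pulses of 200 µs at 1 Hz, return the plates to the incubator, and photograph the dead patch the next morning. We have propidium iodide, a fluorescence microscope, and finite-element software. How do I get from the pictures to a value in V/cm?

The edge of the dead patch marks where the field was just strong enough to kill, so a simulated field at that edge gives the threshold. This requires an accurate simulation and an edge that has stayed put, and your plan endangers both.

Lethal trains of pulses around 100 µs or longer can coat a thin cathode with insulating bubbles. These redirect current at both electrodes, causing errors of unknown size in either direction. Overnight, dead cells can also detach while survivors fill in. Since the field falls roughly as 1/r, a radius retreating from 0.5 to 0.4 mm inflates the threshold by about 25%.

1. Replace the cathode with a 1.2-mm rod to lower its surface field. Keep the 0.5-mm anode, with centers 2.2 mm apart.
2. Simulate the real electrodes, well, and liquid depth at 1 V. Read the field per volt, e(r), about 5 µm above the bottom.
3. Pulse in medium containing 25 mM HEPES, at a voltage V that puts the edge 0.3–1 mm from the electrode. Check heating with a thermochromic sheet under the tips.
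4. Stain with propidium at 2–4 hours. Staining within minutes would count cells that later reseal.
5. Measure r from the anode center to the edge, perpendicular to the line between electrodes. Avoid the cathode, where cells may peel.
6. Calculate the threshold as V × e(r). Repeat at another voltage, which should move the edge but preserve the threshold.

Results differ among labs, and the bubble remedy rests on qualitative observations, so watch for gas during your strongest train. Also stain separate wells at times up to 24 hours and adopt the time of the largest lesion after resealing. Slowly dying cells may need longer. Your value applies only to this pulse duration, number, and rate, and needs separate validation in tissue.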